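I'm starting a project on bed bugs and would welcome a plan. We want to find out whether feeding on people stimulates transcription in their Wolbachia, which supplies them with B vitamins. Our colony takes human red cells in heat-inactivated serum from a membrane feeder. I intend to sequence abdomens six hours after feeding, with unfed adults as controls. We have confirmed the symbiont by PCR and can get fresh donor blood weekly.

Use that fresh blood to add an unheated meal, which is the most valuable change you can make. In mosquitoes, heating the plasma can erase an early rise in Wolbachia transcripts. That evidence is slim and may not carry over to bed bugs, but your present design could not distinguish an unresponsive symbiont from a meal that had lost its stimulus.

1. Separate each donor's serum into two portions. Give one 30 minutes at 56°C and keep the other fresh.
2. Combine each with an equal volume of the same washed red cells.
3. Run unfed, heated and unheated groups together, beginning with four or more pools of five abdomens each. Sample at six hours and again later.
4. Deplete ribosomal RNA, since poly(A) selection loses bacterial transcripts. Express Wolbachia reads per million host-mapped reads.
5. Calculate confidence intervals for all three contrasts. Base claims about feeding on people on unheated versus unfed, and use unheated versus heated to learn whether preparation matters here.

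Verify by RT-qPCR, adding DNA qPCR to separate more bacteria from more transcription.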